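How can a careful measurement give too large an answer? Think of a chemist attaching polymer to dissolved cellulose. Separate crosslinked particles form as well, and are caught in the cellulose when it is precipitated. The spectrum faithfully reports all the polymer, although only some is attached.

Or think of a geneticist sizing mouse telomeres by cutting off the chromosome ends. The nearest cutting sites lie far inside, so each fragment includes many kilobases of other DNA. Both people measure a whole and give it the name of a part.

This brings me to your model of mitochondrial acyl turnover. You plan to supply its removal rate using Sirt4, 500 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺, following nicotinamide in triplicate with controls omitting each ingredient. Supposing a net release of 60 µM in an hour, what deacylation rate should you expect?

Your whole is NAD⁺ cleavage, and your part is deacylation. Cleavage that ends in hydrolysis is the equivalent of those particles or that flanking DNA. Include it, and your model will clear the modification too quickly. Unlike particles, it cannot be filtered away, and unlike the flanking DNA, it grows as the reaction runs, so you need a multiplier.

Although HMG peptide is a real substrate, it also prompts Sirt4 to hydrolyse NAD⁺ unproductively. This needs all three ingredients, so your controls will miss it. Acetyl peptide gives about 1:1, but with HMG expect about 40%, or 24 µM per hour.

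Please treat that as provisional, since the evidence is slight. Stop starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid, quantify both peptide forms by LC-MS against standards, and give your model the measured rate of product formation.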